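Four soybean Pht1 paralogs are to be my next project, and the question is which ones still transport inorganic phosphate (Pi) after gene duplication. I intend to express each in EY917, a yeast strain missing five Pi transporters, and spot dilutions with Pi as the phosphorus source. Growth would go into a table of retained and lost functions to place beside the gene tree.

The risky entry in my table is "lost." A protein can fail on Pi alone yet outgrow the empty vector when 1 mM glycerol-3-phosphate (G3P) is also present, so I need three series: Pi, Pi plus G3P, and G3P alone. Each plate gets the empty vector and a known transporter.

I will grow cells with 1 mM G3P to an OD600 of 1, starve them of phosphate for 4 hours, adjust to 0.5 and spot tenfold dilutions, comparing on days three and six. On Pi alone, the known transporter must grow and the vector must not.

Rescue on Pi alone counts as usual. An advantage on G3P that needs or increases with Pi suggests weak transport, while an equal advantage on G3P alone leaves the substrate unresolved.

Is this sure to reveal a weak paralog? No. The pattern rests on eucalyptus EgPT8 alone, with plates scored by eye, and soybean proteins may differ. I will send possible weak transporters for tracer uptake and write "no detectable activity" only where the controls work and no series shows an advantage.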